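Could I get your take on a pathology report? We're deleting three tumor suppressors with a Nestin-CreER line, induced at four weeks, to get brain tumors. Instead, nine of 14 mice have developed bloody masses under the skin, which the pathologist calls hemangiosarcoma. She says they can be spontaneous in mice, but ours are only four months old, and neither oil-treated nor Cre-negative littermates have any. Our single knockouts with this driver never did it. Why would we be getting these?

Most likely your driver is deleting in some endothelial cells, and a small fraction can be enough. Nestin transgenes can be active in vasculature, and losing all three suppressors can transform cells that tolerate single losses, especially if one is Trp53. Your controls and that early incidence effectively exclude spontaneous disease.

The main alternative is a bloody nerve sheath or perivascular sarcoma. Ask for CD31 and ERG staining, adding SOX10 and smooth muscle actin if the tumor cells are negative. Check tumor DNA for the recombined alleles, then co-stain skin from a reporter cross for CD31 and search many vessels, since rare labeled cells are easily missed.

To get brain tumors, I'd switch to stereotactic Cre virus in Cre-negative floxed mice. Local 4-hydroxytamoxifen preserves Nestin targeting. GFAP-CreER avoids surgery, but it can also delete in a few skin endothelial cells and could give you the same tumors. Lines may differ, so run that reporter check before switching. Meanwhile, check the remaining mice daily and agree on endpoints with your vet, because these tumors can bleed suddenly, including internally.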